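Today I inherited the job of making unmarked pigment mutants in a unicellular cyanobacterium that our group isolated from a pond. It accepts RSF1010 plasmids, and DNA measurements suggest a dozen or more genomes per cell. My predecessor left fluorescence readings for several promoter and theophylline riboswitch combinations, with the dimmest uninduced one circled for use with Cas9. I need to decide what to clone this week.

A cell with many genomes is fully edited only when every copy changes, so I need ample induced Cas9 as well as low leak. The circled reading tells me only about leak. I'll start with Ptrc, its 5′ UTR and constant region, and riboswitch B, which suits Synechocystis, where PconII edits poorly and C is weak but leaky. That may not transfer, so I'll compare candidates by uninduced transformant counts and by surviving fraction times edited fraction. Curing with PnrsB and LVA-tagged MazF needs nickel regulators, which I must check my isolate has.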